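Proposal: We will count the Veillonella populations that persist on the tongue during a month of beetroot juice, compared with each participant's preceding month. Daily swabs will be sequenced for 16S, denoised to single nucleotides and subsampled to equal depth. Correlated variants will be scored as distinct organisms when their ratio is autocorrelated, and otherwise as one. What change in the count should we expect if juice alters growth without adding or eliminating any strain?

Review: Unequal sequencing effort often distorts richness, but your subsampling deals with that.

The scoring rule, however, makes the number of objects depend on how they behave. A census of that sort can change whenever conditions change, even though its membership is fixed.

Imagine resident strains that all carry the same two variants, in different copy proportions. While their balance holds, you score one organism. If juice gradually shifts that balance, the ratio acquires memory and each variant becomes an organism, although no cell carries either alone. This is probably how true copies come to drift. Alternatively, juice might couple two separate species so closely that you score them as one. The true change is zero, but yours could go either way, and be reported as colonisation or loss. The evidence is too thin to say how often.

Autocorrelated residuals do not exclude a common cell, nor do memoryless ones demonstrate it. Let covariation nominate pairs within each participant, then make one decision per pair for both months. Classify both sequences and search whole genomes of Veillonella and its relatives, where variants one base apart can occur together. Merge tight pairs with exact matches at separate loci in one genome, noting any drift as a possible strain mixture. Check each merge against the genome's copy ratio, and look for samples where one variant is abundant alone. Separate pairs that clearly belong to different taxa. For close variants never found together, give both counts, since the resident strain may be unsequenced.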